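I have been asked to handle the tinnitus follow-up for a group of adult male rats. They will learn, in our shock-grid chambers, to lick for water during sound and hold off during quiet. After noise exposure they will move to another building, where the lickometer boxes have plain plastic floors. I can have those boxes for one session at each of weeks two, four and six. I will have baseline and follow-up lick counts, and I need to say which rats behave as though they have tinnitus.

My first thought is to flag any rat averaging more than the baseline cutoff of one lick per silent trial. But plastic floors mean no shock, and my sessions are two weeks apart. In spaced, shock-free sessions, even shams exceed that cutoff, so I would be collecting false positives. The evidence comes from few animals, and I cannot tell whether the cause is missing shock or missing practice.

If I could test daily, I would keep the mild, intermittent shock, capped at ten per session. Shams stay suppressed on that schedule, and many exposed rats keep licking for weeks. Borrowing a shocker for three visits is no assured fix, since spaced testing with shock isn't established.

A few shock-free sessions are still workable, because exposed rats as a group lick more than shams. So I need shams that are trained alike, moved alike and tested on the same days. I will score silent licks by preceding band and drop lick-free runs that begin with a sound trial.

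I will request those shams now and make the group comparison my main result. If they exceed the cutoff, I will flag only rats above that session's sham range.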